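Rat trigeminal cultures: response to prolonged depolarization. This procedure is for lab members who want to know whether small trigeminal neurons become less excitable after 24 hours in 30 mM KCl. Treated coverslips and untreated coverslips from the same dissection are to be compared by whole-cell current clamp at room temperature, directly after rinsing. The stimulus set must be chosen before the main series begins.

1. Start with a pilot that applies 1 s ramps and 1 s steps to each cell from −60 mV. In small mouse dorsal root ganglion neurons, this treatment raises the ramp current needed for a spike, usually without clearly moving the step threshold. Rat trigeminal cells may behave similarly, so check before trusting steps alone.
2. Borrow the mouse settings of 10 pA increments up to 1 nA, and widen the range for both groups if controls need more.
3. Find the smallest effective step (rheobase), then count spikes at that current and at double, triple and quadruple it. The mouse deficit appears at the top two levels.
4. Retain any cell that is silent on ramps yet fires to steps, and report the proportion. That silence may be the adaptation itself.
5. Compare ramp thresholds with silent cells set to the maximum current, and again without them, because the chosen maximum influences the effect size.

If step rheobase separates treated from control cells in the pilot, use steps for detection. Otherwise, carry both ramps and strong steps into the main series.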